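A laboratory stock brings its whole history into an experiment, including functions and faults unrelated to the reason for choosing it. Their effects are easily assigned to whatever was added last.

Consider E. coli K-12 as a host for coupling foreign sugar chains to vaccine proteins. Because it makes no O-antigen surface sugar, it appears to offer no interference. Its surviving O-antigen genes can nevertheless leave most of the protein bare, possibly through competition for building blocks. The introduced pathway then looks inefficient.

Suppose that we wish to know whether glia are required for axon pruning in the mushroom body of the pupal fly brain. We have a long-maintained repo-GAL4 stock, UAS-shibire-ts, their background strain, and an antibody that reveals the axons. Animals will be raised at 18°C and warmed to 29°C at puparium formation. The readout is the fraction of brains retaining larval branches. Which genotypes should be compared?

The driver stock is the host, shibire is the introduced pathway, and unpruned axons are the failure awaiting an explanation. If the stock impedes pruning, a comparison with UAS-only animals will make glia seem more necessary than they are.

There is a specific reason to check. At the neuromuscular junction, repo-GAL4 alone can prevent dismantling in 50–70% of cases after 7 h at 29°C, although UAS-only controls are close to normal. Most of an apparent glial requirement can thus be background. Whether the brain is affected remains to be measured, and, unlike in the bacterium, no responsible genes are known that could be removed.

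Begin with three simultaneous crosses: driver × shibire, driver × background, and shibire × background. Shift them together and check developmental landmarks for general delay. Report retention above the higher control. Should the driver alone retain many branches, backcross it or substitute a driver with a low measured baseline.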